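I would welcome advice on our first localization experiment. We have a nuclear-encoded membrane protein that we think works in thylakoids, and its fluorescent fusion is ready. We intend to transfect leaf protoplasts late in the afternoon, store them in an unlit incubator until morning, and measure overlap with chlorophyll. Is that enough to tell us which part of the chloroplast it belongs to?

The unlit incubator matters most. Your protein could enter chloroplasts there yet stall before the thylakoids, appearing stromal.

Divide the washed cells in W5 and give half growth light and half darkness, for 12 hours at 22 °C. Schedule the donors' day to cover those hours. Include envelope and stromal markers. If only the fusion moves onto chlorophyll in light, with correlation rising from around zero toward 0.7, trust the illuminated sample. The dark half then shows import without delivery. This behavior may not be general, and matching results mean either condition will do.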